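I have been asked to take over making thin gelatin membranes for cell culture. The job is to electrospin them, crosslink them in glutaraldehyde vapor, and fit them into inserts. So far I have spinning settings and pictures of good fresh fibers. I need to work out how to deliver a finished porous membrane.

My real concern is water in the vapor, which can fuse gelatin, while gentler crosslinking sacrifices stability. I will spin about 175 µm of polyvinylpyrrolidone (PVP) fibers first, add 10 µm of gelatin, and enclose both over 25% glutaraldehyde for 90 minutes in the hood. The PVP should collapse into a film, apparently drawing off moisture while the gelatin keeps its diameter. That film supports dry clamping, then dissolves on immersion before I quench. The evidence is thin, so I will image an unbacked control alongside it.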